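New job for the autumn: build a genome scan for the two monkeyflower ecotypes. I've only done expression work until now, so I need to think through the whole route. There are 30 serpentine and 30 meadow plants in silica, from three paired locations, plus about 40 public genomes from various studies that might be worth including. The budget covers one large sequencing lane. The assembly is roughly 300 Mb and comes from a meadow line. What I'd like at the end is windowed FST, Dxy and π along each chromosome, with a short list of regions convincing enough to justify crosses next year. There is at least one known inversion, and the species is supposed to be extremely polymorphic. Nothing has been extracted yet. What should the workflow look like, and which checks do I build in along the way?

I'd sequence all 60 individually and look for differences repeated across the three pairs.

1. Trial CTAB extractions on a few plants, then randomise ecotypes and locations across extraction and library batches.
2. Aim for an even 15X with paired 150 bp reads, about 350 Gb raw allowing for losses. If your lane gives under about 8X, use ANGSD genotype likelihoods.
3. Trim with fastp, map with BWA-MEM2 and mark duplicates. Compare mapping and missingness by ecotype, because divergent serpentine haplotypes may map poorly to a meadow reference.
4. Call jointly with bcftools, keeping invariant sites. Mask repeats, excessive depth and genotypes under about 6 reads, with no frequency filter for π or Dxy. Variable sites tend to fail most often, so start with a loose call rate and tighten towards 80% per population only if π holds steady.
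5. Check PCA and relatedness. Shallow plants can look too much like the reference, so plot distance to it against depth within populations. If it rises, keep plants above where it levels off, or compare at matched depths. Use public genomes only for context, reprocessed from reads, since study effects can mimic differentiation.
6. Run pixy per pair in 10 to 25 kb windows. Plot callable sites alongside, because losing polymorphic sequence deflates π and Dxy.
7. Genotype the inversion by local PCA and treat it as one locus.
8. Shortlist windows in the top 1% of FST in at least two pairs, favouring matching allele shifts and raised Dxy. Inspect them in IGV for mapping and copy number problems.

Collect seed from all six populations this season if you have none, since silica tissue won't give you parents for crosses.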